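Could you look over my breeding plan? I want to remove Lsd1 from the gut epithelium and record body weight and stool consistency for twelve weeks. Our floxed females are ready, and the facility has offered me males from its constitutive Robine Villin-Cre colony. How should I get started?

Order JAX 021504 instead. The Robine line spares about 10-40% of the epithelium in Lsd1 crosses, apparently enough to hide the slow growth and diarrhea that follow total loss.

Before scaling up, immunostain LSD1 along the small intestine and colon of several knockouts, confirming that stroma stains. For each segment, divide positive crypts by all crypts examined, and continue only when that fraction approaches zero. A deletion band on PCR cannot tell you this. Experience elsewhere is mixed, so test even the recommended line yourself.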